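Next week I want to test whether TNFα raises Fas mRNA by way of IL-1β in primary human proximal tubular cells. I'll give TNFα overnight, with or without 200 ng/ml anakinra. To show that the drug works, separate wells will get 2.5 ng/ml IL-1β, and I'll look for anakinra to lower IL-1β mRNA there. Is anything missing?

You could wrongly declare Fas independent of IL-1β. At those doses, your control transcript drops about tenfold while Fas stays induced by IL-1β itself.

Measure Fas after vehicle, anakinra, IL-1β, and both, using enough ligand to induce it fully and cover your cultures' exposure. If it stays high, dilute IL-1β to find its responsive range, then retest with more anakinra at nontoxic doses, an unproven fix. Add IL-1β knockdown with rescue regardless. Call an unchanged TNFα response inconclusive until anakinra brings IL-1β-driven Fas near baseline.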